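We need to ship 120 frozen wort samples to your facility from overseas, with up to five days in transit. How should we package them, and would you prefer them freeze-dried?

Please send them frozen on dry ice. Freeze-drying loses volatiles and leaves wort sticky and hard to handle, so it is only a fallback if dry ice is impossible.

1. Put 1 to 2 mL into labelled screw-cap cryovials, leaving room for expansion, and keep a duplicate set.
2. Freeze upright, ideally at -80 °C, and bag the cryoboxes with absorbent material.
3. Surround them with 20 to 25 kg of dry ice in a thick, vented polystyrene shipper, marked UN1845 with the Class 9 label and net ice weight.
4. Ship on a Monday, using a courier that replenishes dry ice during customs delays.
5. Declare them as non-infectious barley extract for research, if accurate, and check import requirements with us beforehand.

Email us the sample list and tracking number at dispatch.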